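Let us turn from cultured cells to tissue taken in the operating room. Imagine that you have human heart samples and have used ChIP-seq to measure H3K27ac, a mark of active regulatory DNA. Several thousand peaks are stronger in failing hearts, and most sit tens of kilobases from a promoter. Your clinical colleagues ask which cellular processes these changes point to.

You must first decide which genes those peaks belong to. Distance alone misses enhancers that loop over a neighbor. Yet if you demand a known link for each peak, you throw away much of your signal, because so many links remain uncataloged. You need both kinds of assignment.

First, give peaks within 5 kb of a transcription start site to the nearest gene.

Second, collect DNase hypersensitive sites and CAGE enhancers across cell types, and cut out the promoter windows.

Third, leave their edges where they are. Growing each one to 1 kb sounds harmless, but it is much likelier to worsen your answer than improve it.

Fourth, connect them to every gene supported by a direct ChIA-PET contact, a CAGE expression correlation or a DNase signal correlation. Merely sharing a CTCF loop adds little.

Fifth, and please underline this, give every distal peak still unassigned to the gene with the nearest start site. Your map now has no holes. Only with the holes filled should you expect it to beat distance alone.

Sixth, use a test such as Poly-Enrich that corrects for the sequence length assigned to each gene.

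Support for this approach comes from transcription factor peaks, so the benefit for a histone mark in tissue is less certain. You can check your map using ChIP-seq for cardiac factors. Take each factor's own GO biological processes containing 15 to 2,000 genes as positives. Draw equally many size-matched negatives, avoiding close relatives. At FDR < 0.05, count true positives, false positives and false negatives, and average F1 = 2TP/(2TP + FP + FN) over ten draws. Compare against nearest-gene assignment with a paired Wilcoxon test on identical peak sets, then confirm on held-out factors.

Remember that annotations only approximate regulation and this score favors coverage. Claims about a single enhancer need stricter, cell-matched evidence.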